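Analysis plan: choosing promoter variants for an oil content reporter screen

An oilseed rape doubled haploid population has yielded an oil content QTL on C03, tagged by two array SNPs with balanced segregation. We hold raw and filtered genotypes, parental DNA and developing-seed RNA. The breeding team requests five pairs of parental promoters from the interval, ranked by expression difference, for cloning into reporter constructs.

A promoter pair exists only if both parents carry the C03 segment. The tagging SNPs cannot establish this, since probes may read the A homoeologue where C is absent and still segregate evenly. We could otherwise clone an A promoter and mistake it for a C allele.

1. We will inspect raw calls in physical order for adjacent failures confined to one parent and a consistent half of the lines. Any block will be scored for presence and tested against oil content, even if it contains successful markers.

2. We will Sanger sequence a parental amplicon shared by A and C. Double peaks at distinguishing bases will support both copies, and A-only peaks will suggest loss.

3. Long-read depth, divided by the chromosome average, will separate replacement (C near zero, A near two) from deletion (zero and one).

Ranking will proceed if both copies are normal. Otherwise, we will prioritise lost, duplicated and interrupted genes for functional tests, measuring expression per copy. How often good markers hide losses is unknown, so we assume neither outcome.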